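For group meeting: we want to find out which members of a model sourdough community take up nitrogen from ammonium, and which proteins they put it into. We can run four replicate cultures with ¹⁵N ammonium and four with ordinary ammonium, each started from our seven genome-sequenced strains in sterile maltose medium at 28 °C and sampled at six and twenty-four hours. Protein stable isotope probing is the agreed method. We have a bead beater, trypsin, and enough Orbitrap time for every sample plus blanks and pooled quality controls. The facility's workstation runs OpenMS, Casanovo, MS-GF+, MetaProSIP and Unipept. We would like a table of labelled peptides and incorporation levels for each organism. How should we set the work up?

We have all seven genomes, so a database search with MS-GF+ is the natural route. Casanovo would add sequencing errors without solving a missing-reference problem, and our own sequences can assign peptides to strains more directly than Unipept. Shared peptides could credit the wrong organism, but we can recognise those and leave them unassigned.

Once ammonium enters a cell, its nitrogen spreads through the amino acids, and each new peptide becomes a broad, shifted isotope envelope. An ordinary search will miss many of these. At six hours there may be enough old protein to supply light peptides for identification, but by twenty-four hours the strongest assimilators may have almost none. We could therefore lose precisely the organisms we want. This seems the largest risk, and our ordinary-ammonium cultures can cover it, because ¹⁵N barely changes retention time and their identifications tell us where to look.

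The nitrogen need not stay in the first cell either. One strain could release labelled amino acids that another consumes, which is plausible with nutritionally demanding lactic acid bacteria. Early labelling would favour direct uptake without proving it, so our table will show who acquires ammonium-derived nitrogen. Any unlabelled amino acids in the medium would dilute enrichment, but that is part of the biology being measured. Carryover and overlapping envelopes could imitate label, though the blanks and unlabelled cultures should reveal both.

We will run all sixteen samples in randomised order with the same gradient, blanks and pooled controls. We will search the unlabelled runs with MS-GF+ against the seven proteomes plus contaminants and decoys at 1% FDR. In OpenMS, we will align the runs and transfer those identifications to the time-matched labelled samples before MetaProSIP, including peptides with no remaining light peak. For each strain-specific peptide, we will tabulate its protein, ¹⁵N enrichment and labelled fraction by replicate and time.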